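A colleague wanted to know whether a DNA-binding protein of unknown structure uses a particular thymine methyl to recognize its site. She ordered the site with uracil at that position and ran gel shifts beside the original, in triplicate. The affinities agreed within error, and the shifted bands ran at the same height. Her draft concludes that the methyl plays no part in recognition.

Compare binding to cytosine and 5-methylcytosine at that position before keeping this conclusion, and footprint the thymine, uracil and methylcytosine duplexes with DNase I, both unbound and fully bound. A complex deprived of a methyl may rearrange and recoup the energy without changing its gel mobility, although how often this happens is unknown.

Tighter binding after cytosine methylation, together with a normal footprint, would favor recognition. A uracil cleavage change seen only with protein would show that she had compared unlike complexes. For now, the draft can claim only that uracil has little net effect on affinity.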